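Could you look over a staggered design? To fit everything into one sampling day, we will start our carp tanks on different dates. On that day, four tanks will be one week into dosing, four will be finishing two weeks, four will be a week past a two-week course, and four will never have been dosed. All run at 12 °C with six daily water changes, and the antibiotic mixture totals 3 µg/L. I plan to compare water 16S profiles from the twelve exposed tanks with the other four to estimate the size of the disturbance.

Keep the three exposed groups apart, because they stand at different points in a response that rises and falls. At this dose, the shift can need two weeks to become clear. Expect treatment to explain roughly 40% of variation at that point, and only about a third as much after a clean week. Merging all twelve tanks would blur the peak with water that resembles the controls.

Collect a pre-dose filter from every tank as well. On the main day, bring the profiles to equal read depth and calculate Bray–Curtis dissimilarities. For each stage, compare distances to the undosed tanks with distances among the undosed tanks. Run a separate four-against-four PERMANOVA, permuting tanks, and read R² against its chance average of 1/(8−1), or about 0.14.

Then check whether taxa depleted in the two-week group are also low in the washout group, since individual losses can outlast the overall shift. Treat the one-week group as uncertain. Use the two-week comparison as your main estimate, and report the other stages separately.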